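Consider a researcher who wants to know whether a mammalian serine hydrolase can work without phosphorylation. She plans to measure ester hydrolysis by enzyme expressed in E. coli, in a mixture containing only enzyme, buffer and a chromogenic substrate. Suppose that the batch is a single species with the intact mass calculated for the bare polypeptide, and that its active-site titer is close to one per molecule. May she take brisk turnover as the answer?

Turnover by a recombinant enzyme comes from whichever molecules are active, with whatever modifications they carry. Some proteins, such as the ligase SINA2, leave E. coli bearing phosphate that supports their activity, so an uncharacterized batch calls for comparing untreated, dephosphorylated and rephosphorylated samples.

Here, however, the mass shows that the protein is unmodified. The titration excludes a small phosphorylated minority as the only active molecules, and an assay lacking kinase and ATP cannot add phosphate. She should assay the batch as planned and take turnover as showing that the enzyme works without phosphorylation.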